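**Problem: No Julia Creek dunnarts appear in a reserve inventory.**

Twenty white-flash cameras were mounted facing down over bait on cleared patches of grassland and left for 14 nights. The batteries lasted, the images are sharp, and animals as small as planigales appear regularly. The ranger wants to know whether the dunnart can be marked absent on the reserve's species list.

Record the result as inconclusive and resurvey with box traps. Cameras set this way may detect this species only a tenth as often per night, however readily they photograph planigales.

Judge the blank using P = 1 − (1 − p)^n, where n is working camera-nights and p is the dunnart's own nightly rate with that setup at occupied sites. Taking p as roughly 0.0005, your 280 nights had a 13% chance of detecting it. Report that probability.

Findings differ between teams, so verify both methods' rates where the species is known to live.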